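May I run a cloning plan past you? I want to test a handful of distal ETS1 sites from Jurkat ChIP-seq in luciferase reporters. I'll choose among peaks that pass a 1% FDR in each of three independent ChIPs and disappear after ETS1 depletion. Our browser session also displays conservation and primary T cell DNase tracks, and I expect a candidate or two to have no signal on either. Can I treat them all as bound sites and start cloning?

A ChIP-seq peak appears when a region yields more fragments than input predicts, which can happen through binding or through background. With one shallow, pooled ETS1 library, the FDR doesn't fully separate the two: distal calls outside a primary T cell DNase map largely fail qPCR. A list of that kind deserves a comparison of score-matched sites inside and outside the map.

Your candidates, however, must recur in independent ChIPs and vanish when ETS1 is removed. That is direct evidence of reproducible, ETS1-dependent signal at each site, and it outranks an accessibility track borrowed from other cells. Whatever explains a blank stretch on that track, the peak should stay, and you need no extra round of screening.

Amplify a few hundred base pairs around each summit and place the fragment upstream of a minimal promoter. Transfect Jurkat cells with a normalization reporter, and compare each construct with the promoter-only vector to learn which bound sites have enhancer activity. Go ahead and clone every candidate that meets your criteria.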